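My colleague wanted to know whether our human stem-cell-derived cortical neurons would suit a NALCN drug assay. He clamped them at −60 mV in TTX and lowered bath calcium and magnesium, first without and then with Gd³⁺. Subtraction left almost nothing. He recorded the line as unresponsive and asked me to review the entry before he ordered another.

The rejection is premature. Low divalents can recruit an outward current, also blocked by Gd³⁺, that cancels NALCN near rest. Whether these neurons have it needs testing.

He should repeat the subtraction from −100 to −50 mV, looking for reversal well below NALCN's expected 0 mV. If current divided by voltage plateaus near −100 mV, where interference should be least, multiplying that current by 0.6 roughly estimates NALCN at −60 mV. The truth could be larger, because scaling assumes constant conductance and hyperpolarization can reduce NALCN conductance in expression systems.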